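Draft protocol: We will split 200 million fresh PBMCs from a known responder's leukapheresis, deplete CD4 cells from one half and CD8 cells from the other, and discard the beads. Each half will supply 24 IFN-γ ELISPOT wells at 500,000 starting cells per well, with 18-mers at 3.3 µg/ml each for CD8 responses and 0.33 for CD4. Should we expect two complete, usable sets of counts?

Comments: Thawing damage is no concern with fresh cells.

Each separation throws away cells that the other assay could use, which costs wells whenever material is limiting. Bead-bound CD8 cells respond about as well as CD4-depleted PBMCs, probably by presenting peptide to one another, so one anti-CD8 separation can halve the blood needed. Here, however, there is no shortage: 48 wells take only 24 million cells. Your CD4 cells also escape capture and the higher dose, each of which cuts counts roughly threefold on limited evidence. Expect both sets to be usable.

1. Split and deplete as drafted.
2. Plate the unbound cells at the stated doses.
3. Incubate for 24 hours and report spots per 500,000 starting PBMCs.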